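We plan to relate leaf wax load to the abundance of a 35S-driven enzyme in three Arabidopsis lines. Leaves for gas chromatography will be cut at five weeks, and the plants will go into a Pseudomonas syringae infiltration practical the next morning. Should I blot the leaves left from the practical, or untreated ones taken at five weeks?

With a treatment in the schedule, I first ask whether it separates the expression reading from the phenotype, since treated cells may no longer hold the same amount of protein. Infiltration can lower or raise 35S output, or leave it alone. Labs get different results, nobody knows why, and so an infection phenotype calls for checking expression in infected leaves against infected controls.

But your wax samples leave the plant before any bacteria arrive, and nothing done the next morning can affect them. Take the untreated leaves at the wax harvest, run your ordinary blot beside untreated wild type, and compare those enzyme levels with the wax loads.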